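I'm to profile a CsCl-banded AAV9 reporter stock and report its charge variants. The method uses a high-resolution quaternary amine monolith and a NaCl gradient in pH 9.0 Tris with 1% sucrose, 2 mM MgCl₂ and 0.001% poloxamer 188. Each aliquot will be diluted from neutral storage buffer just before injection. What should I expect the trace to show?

The obvious worry is alkaline damage, but that shifts elution over days, and these aliquots go straight onto the column.

I'm more interested in the fact that I'll be counting species by counting peaks. That gives too few whenever the conditions let related forms elute together. With AAV8 and no magnesium, full capsids with an exposed VP1 N-terminus largely disappear into the main peak. They survive CsCl too, and may be less potent. For that serotype, 10 mM MgCl₂ resolves them and 2 mM is unverified.

But mine is AAV9 on a high-resolution monolith, which is exactly where 2 mM is known to separate them. I expect a main full peak, with any residual empties mostly ahead of it and the exposed particles in a later peak. I'll run the method as written, integrate the peaks and report their shares.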